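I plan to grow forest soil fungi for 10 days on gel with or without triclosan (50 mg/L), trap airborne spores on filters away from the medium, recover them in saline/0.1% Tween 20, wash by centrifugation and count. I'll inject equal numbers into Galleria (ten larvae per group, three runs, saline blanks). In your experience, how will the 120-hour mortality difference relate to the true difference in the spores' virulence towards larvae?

Let's follow the spores from gel to larva, reasoning from the materials, as I have no bench experience to draw on. Could triclosan travel with them and poison the larvae? It is lipophilic, so spores might carry some, but it is barely volatile, and collecting from air leaves the gel behind. The detergent and wash then remove more.

A million spores weigh very roughly 50 micrograms. At the gel's concentration, they would hold about 2.5 nanograms, or 0.01 mg/kg in a 250 mg larva. Even hundredfold accumulation gives only about 1 mg/kg before washing, where we would expect acute killing to need far more. Breakdown products draw on the same small supply, so poisoning is unlikely.

Next, we could lose spores on the filter or in the supernatant. Tween limits clumping and floating, and counting after washing corrects the dose. Losses would have to be both large and selective for one treatment's virulent spores to mislead us, and nothing here suggests that.

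We should therefore expect the 120-hour mortality difference to track the true virulence difference in direction and approximate size, provided both groups aren't near complete mortality. It describes virulence per counted airborne spore, including any change triclosan causes in species mix or viability.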